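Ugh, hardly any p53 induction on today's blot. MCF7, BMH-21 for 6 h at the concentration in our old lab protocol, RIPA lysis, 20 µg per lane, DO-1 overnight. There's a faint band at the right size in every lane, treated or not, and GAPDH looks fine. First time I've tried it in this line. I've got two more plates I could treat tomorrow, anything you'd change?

I'd change the BMH-21 first, using fresh stock at 1 µM. MCF7 has wild-type p53 and should respond within six hours, so an inadequate dose or tired stock is my best bet. The faint band is what you'd expect for basal p53 and suggests the blot is working. Check the dilution arithmetic and look for precipitate, since BMH-21 dissolves rather poorly.

Tomorrow, give one plate fresh BMH-21 and the other 10 µM nutlin-3 for six hours, and run today's untreated lysate alongside. Doxorubicin at 0.5 µM will do if you have no nutlin. Better still, split the plates into six wells today so you can include vehicle, nutlin and 0.5, 1 and 2 µM BMH-21. Aim for 50 to 70% confluence and feed them tonight, because crowded or hungry cells can respond weakly. Sonicate the lysates briefly to help recover nuclear protein.

If only nutlin works, probe for RPA194, which active BMH-21 should deplete. Unchanged RPA194 points to the compound or dose, while loss without p53 induction makes a 16 to 24 hour treatment worth trying. If nutlin fails too, check transfer and antibody with a known positive lysate, then thaw an authenticated vial.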